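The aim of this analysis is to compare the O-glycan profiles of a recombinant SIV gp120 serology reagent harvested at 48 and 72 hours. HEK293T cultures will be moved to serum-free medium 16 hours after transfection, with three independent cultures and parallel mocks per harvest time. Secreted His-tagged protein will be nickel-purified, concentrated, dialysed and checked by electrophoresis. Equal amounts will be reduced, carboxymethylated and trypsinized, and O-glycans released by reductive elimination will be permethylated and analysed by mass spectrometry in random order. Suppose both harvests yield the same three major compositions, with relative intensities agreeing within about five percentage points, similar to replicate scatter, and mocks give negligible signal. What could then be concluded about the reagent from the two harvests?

Your gp120 acquires its O-glycans in the Golgi and then accumulates in the medium, so the 72-hour harvest includes material made before 48 hours. That dilutes any late change. If roughly 40% is made on the last day, a twelve-point shift in that portion would appear as about five points overall. This limits claims about the cells, but the accumulated protein is the reagent you want to compare.

At the nickel step, could the tag favour particular glycoforms? Capture depends on histidines, so strong selection by small O-glycans is unlikely. A tag might influence a nearby site, but it is identical at both harvests and would have to selectively conceal a time-dependent change to mislead you. Negligible mock signal also argues against host glycoproteins supplying the profile.

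The sugars remain attached through dialysis and digestion. Release and permethylation can cause some degradation and unequal recovery, but similarly for both harvests, so substantial shifts should remain visible. Unoccupied sites and attachment positions are left behind with the peptides.

You can conclude that both harvests yield reagent with the same three major O-glycan compositions in similar proportions, within about five percentage points. Either harvest is suitable by that criterion, although site occupancy, linkage isomers and serological performance were not measured.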